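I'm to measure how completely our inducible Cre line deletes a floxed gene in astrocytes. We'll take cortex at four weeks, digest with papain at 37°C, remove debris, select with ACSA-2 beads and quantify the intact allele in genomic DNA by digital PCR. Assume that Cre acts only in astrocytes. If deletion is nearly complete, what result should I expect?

Most people would worry that warm digestion changes gene expression, but I'm counting DNA copies, so that doesn't matter.

What does matter is that my denominator is everything one antibody picks up. Such reagents get called specific after a limited search, and a different age or tissue can offer targets nobody examined. I remember that QUMA-1, a dye for four-stranded RNA in human cells, draws much of its signal from DNA in fixed malaria parasites.

Every stray cell in my tube would bring two intact alleles. Deletion would look poorer than it is, and we might abandon a good mouse line.

For cortex at this age, ACSA-2 selection can give about 60% astrocytes and a third O4-positive oligodendroglia, some of which probably carry its antigen. Perfect deletion could thus read as only 60%. I'll put anti-O4 beads in first, for 15 minutes in the cold, then wash and run the column. The flow-through and washes will go on to ACSA-2 labelling. That should leave about 6% O4-positive cells and lift the ceiling to around 85%. These are rough figures from one laboratory, so I'll stain each eluate for ACSA-2 and O4, and read the deletion against its own measured purity.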